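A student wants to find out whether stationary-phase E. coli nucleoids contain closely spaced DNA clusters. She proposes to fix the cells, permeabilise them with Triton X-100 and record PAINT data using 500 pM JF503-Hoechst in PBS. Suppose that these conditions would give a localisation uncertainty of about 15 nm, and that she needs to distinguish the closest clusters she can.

**Question 1. Which change should she make, and what can she expect?**

She should replace PBS with freshly made 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after the MEA dissolves. PAINT works without a switching buffer, but her probe is brighter in this mixture. Uncertainty should drop by about a third, from the supposed 15 nm to around 10 nm. Binding events will last about as long, so ordinary 20–30 ms exposures remain suitable.

**Question 2. Would sharper images show that MEA is responsible?**

They would not, because pH, salt and buffer species change too, and these could produce the whole effect. Isolating MEA requires a Tris control without it, at matching pH and salt.

**Question 3. Is there any reason for her to avoid the thiol?**

There would be if she were also imaging a photoactivatable protein such as PAmCherry, which reducing buffers can impair. She is imaging only DNA, in an organism where the benefit is established, so she should use the full recipe.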